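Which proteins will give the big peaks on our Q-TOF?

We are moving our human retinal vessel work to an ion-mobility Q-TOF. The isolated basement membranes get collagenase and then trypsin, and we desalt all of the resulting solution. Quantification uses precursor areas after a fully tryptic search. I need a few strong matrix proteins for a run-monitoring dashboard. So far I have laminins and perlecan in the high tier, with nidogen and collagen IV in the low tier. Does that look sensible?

That dashboard would underpredict collagen IV severalfold and could let a poorly dissolved sample pass as normal. Move it to the high tier alongside the laminins.

It is true that your search will overlook most collagenase-cut helix fragments. However, you keep the entire solution, including the NC1 domains that resist collagenase. Their tryptic peptides are the likely, though unconfirmed, source of a large collagen IV signal. Changing the mass analyzer does not take them out of the vial.

Set up two readouts. The first is 100 times the summed collagen IV area divided by the area of all matrix proteins, leaving out cellular contaminants. Something like an eighth to a fifth of the total is a reasonable starting expectation. The second is α1 area divided by α2 area, which should sit near two.

The support for that range is narrow and instrument response varies, so derive your alarm limits from your own replicates. When collagen IV drops, spin the digest, look for remnants under a microscope and inspect the NC1 peptide traces.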